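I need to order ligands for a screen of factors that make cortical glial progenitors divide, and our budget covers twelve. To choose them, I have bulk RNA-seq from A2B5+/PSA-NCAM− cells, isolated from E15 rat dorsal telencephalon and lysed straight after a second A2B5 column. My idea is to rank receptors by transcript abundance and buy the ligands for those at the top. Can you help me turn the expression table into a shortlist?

Hold the order, because that ranking probably reflects neuronal receptors. Only about one cell in five in such an isolate is a candidate progenitor. The others are postmitotic neurons with matching surface markers, which your second column retained. Assuming similar RNA content per cell, progenitor-specific receptors will appear four to five times too scarce. Rescaling cannot help, since you do not know which cells contributed each transcript.

That proportion has little independent confirmation, so check a new isolate with βIII-tubulin staining. Put the remaining cells on fibronectin/laminin at 37°C, using DMEM/F12 with N2-type supplements, 10 ng/mL bFGF and no serum. Over roughly seven days, split them twice and throw away whatever fails to attach. Progenitors expand while neurons die or wash off. Harvest matched replicates once a companion well shows zero neurons in 300 cells, and verify glial restriction by differentiation.

Sequence those cultures, rank the consistently expressed receptors, and choose your twelve ligands from that table. Screen cells prepared identically, since receptor expression after expansion may differ from that in the embryo.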